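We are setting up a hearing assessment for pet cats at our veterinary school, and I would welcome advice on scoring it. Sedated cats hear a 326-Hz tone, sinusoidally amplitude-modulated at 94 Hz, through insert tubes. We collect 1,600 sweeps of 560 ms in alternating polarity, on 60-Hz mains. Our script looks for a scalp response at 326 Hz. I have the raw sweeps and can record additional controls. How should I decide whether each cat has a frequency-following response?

The most useful change is to widen what your script accepts. Your stimulus contains the 326-Hz carrier and two sidebands, 94 Hz to either side. Following any of them is a frequency-following response. A healthy listener can have a measurable sideband response while the carrier stays buried in noise, possibly because neural sources cancel there. Your script would miss such a cat.

1. Write down the candidates before opening the data: 232, 326 and 420 Hz.
2. Remove 420 Hz, the seventh harmonic of your mains. Keep both of the others, since a sideband cannot substitute for the carrier. Treat the envelope response at 94 Hz as a separate measure.
3. Form a time-domain average for each polarity and take their difference. Their sum would erase both targets.
4. Transform 40 to 540 ms with no zero padding. This gives exactly 116 and 163 cycles of the two targets.
5. For each target, divide its power by the average power in 24 nearby bins. Leave out mains harmonics, such as 240 Hz, and other response frequencies. With locally flat noise and no response, the ratio follows F(2, 48).
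6. Score the cat positive if either ratio is above 3.99, corresponding to 0.025 per target. Use this rule for every cat, and save which frequencies passed.
7. Record 1,600 silent sweeps per cat and apply the whole rule to estimate false alarms. Record with the tube clamped as well, because stimulus leakage can mimic sideband responses too.

A pass at 232 Hz alone is compatible with normal hearing. When both targets fail, inspect the noise floor and accepted sweep count before reporting "not detected," and do not present that to an owner as deafness.

Expect few additional detections, and possibly none. The evidence for the gain is limited and comes from people, so repeat some recordings to see whether sideband-only results hold up in your cats.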